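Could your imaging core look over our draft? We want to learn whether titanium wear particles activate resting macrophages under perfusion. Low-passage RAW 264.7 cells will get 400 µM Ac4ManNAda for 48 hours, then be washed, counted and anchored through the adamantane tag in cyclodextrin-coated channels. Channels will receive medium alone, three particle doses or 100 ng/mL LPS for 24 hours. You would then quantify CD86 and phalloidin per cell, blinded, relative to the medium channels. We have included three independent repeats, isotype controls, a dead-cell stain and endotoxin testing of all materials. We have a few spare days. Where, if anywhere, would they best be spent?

Every result will be expressed relative to the medium channels, so it matters what those cells have already been through. Endotoxin testing addresses the usual false positive with wear particles, and the isotypes and dead-cell stain cover nonspecific binding and outright toxicity. None of those establishes that the cells start at rest.

The sugar is there to provide an anchor, but 400 µM for 48 hours is a substantial exposure. Peracetylated analogues release acetate inside cells and can stress metabolism, and this one alters surface sialic acids, which help restrain macrophage activation. The coating then holds the cells by those glycans, potentially clustering receptors and changing spreading. Cyclodextrin can also extract membrane cholesterol, though immobilisation probably limits that, and perfusion adds shear. Living cells could therefore have raised CD86 and rearranged actin before titanium has any effect.

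Because all channels share that history, normalising to medium would conceal it. A raised baseline could mask a particle response, or priming could produce a response that resting cells would never make. LPS won't settle this, since partly activated cells can still respond to a strong stimulus, and three repeats would simply reproduce the same shift. This is only a risk, but it bears directly on your claim about resting macrophages.

I would spend the spare days on one baseline comparison. Take cells through the full tagging, anchoring and 24-hour medium perfusion, alongside tagged and untagged cells from the same passage on your ordinary culture surface. Include LPS counterparts for scale, and we would compare unnormalised CD86 and morphology at identical imaging settings.

If the channel cells resemble untreated cells and retain a clear LPS response, run the draft unchanged. If tagging alone shifts them, lower the sugar dose to one that preserves the baseline and still anchors them. If the shift appears only in the channels, move to ordinary adhesion under gentler flow before testing particles.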